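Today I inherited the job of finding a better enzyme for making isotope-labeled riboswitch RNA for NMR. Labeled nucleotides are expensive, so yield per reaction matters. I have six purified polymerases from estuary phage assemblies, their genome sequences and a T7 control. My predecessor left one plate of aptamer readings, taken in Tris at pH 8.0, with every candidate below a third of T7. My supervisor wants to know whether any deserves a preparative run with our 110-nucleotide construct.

All that plate tells me is how they behave in T7's conditions, and I am free to change those. Polymerases of this family sometimes crest near pH 6.5, with something like two to six times the output. I could go down to 7.0 and still see little improvement. So 6.5 goes into my first experiment, and all six stay in until then.

First I'll check the templates. Each promoter should be a consensus of motifs ahead of several genes in its own assembly, since a fixed window before the capsid gene might have clipped it.

Next comes the comparison that matters most: all six and T7 at pH 6.5 and 7.5, at 37 °C, with 6.0 and 8.0 if protein permits. If the sampling records point to cold water, I'll fit in a cooler set early.

Tris won't hold the acidic values. I'll take 40 mM MES for 6.0–6.5 and HEPES for 7.0–8.0, and put the electrode in warmed mixtures already containing NTPs and magnesium. Running both buffers at 6.8 will help me separate buffer identity from acidity.

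Anything feeble but alive gets pH 6 through 9, half a unit apart, and I'll go further if the maximum falls at either end. Only then will I tune promoter, temperature and magnesium.

Acidity affects the reporter too, so every aliquot gets diluted into identical neutral dye buffer. After subtracting blanks, I'll divide each candidate's top reading by T7's top reading.

Then I'll make the actual riboswitch with unlabeled nucleotides, purify it and run a denaturing gel. My deciding number is total mass multiplied by the full-length share. If double-stranded byproduct matters for our samples, I'll compare that against T7 at the same pH.

Reports of acidic optima are few and the mechanism is unsettled, so my six may gain nothing. I can find out before spending any label.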